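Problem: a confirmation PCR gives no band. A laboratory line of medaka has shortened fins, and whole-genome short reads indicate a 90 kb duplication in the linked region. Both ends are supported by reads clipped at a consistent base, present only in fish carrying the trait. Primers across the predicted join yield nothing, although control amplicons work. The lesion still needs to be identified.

The common response is to redesign the primers, which cannot help if the join does not exist. When mutant fish contain sequence the assembly lacks, its reads may be aligned to a brief lookalike repeat in untouched DNA. Consistent clipping and perfect linkage then occur at the wrong address.

Diagnosis: Search the matched and trimmed parts of the reads against the assembly. Suspect misplacement if the matches are short and repetitive or the tails have no hit. Then examine each supposed end, plus any other linked cluster, independently. Bracket it with primers in cleanly mapping sequence, run long-range PCR on homozygous mutant and wild-type fish, and sequence with long reads. Leave time for products far above the expected size. Reference sequence in mutants suggests an untouched site, but check depth too, because tandem duplications preserve their outer boundaries.

Remedy: Polish any new allele with short reads, patch it into the assembly according to its flanks, and repeat the alignment. The problem is resolved when every cluster disappears, however distant. Otherwise, suspect the patch or a second lesion.

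Many clusters are true breakpoints, so keep the duplication open until these checks are complete.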